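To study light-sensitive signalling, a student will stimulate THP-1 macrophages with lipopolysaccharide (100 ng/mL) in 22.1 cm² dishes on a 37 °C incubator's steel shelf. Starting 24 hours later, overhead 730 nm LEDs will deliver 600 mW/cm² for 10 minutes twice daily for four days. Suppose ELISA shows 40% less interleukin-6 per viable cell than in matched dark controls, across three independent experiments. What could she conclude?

The exposure is large: 600 mW/cm² over 22.1 cm² is about 13 W, or 8 kJ per dish per session. The interpretation depends on where that energy goes.

Direct warming of the medium should be modest. Water absorbs roughly half a percent of 730 nm light over a depth of 2 to 3 mm, enough to warm 5 mL by about 2 °C with no heat loss. Polystyrene, phenol red, riboflavin and lipopolysaccharide barely absorb here, which also makes photochemical damage to the medium or stimulus unlikely.

Most of the light therefore reaches the shelf, and stainless steel absorbs roughly a third of it. That deposits 4 to 5 W directly beneath the dish, separated from the adherent cells by about a millimetre of plastic and a thin air gap. The medium, dish and underlying steel have a combined heat capacity of roughly 40 J/°C, giving initial warming of around 6 °C per minute. Perforations, sideways conduction and air cooling will limit this, but a rise of several degrees to more than ten is plausible. Only 4 to 5 °C is needed to induce a heat shock response, which can suppress NF-κB signalling and interleukin-6 production, and the cells receive eight exposures. Normalising to viable cells does not correct for altered secretion by stressed survivors, and dark controls do not share the heating.

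She could conclude that this illumination setup lowers interleukin-6 per viable cell, but not that light-sensitive signalling is responsible. Repeated heating from the shelf is the likelier explanation. She should measure temperature at the dish floor throughout an exposure with a fine, shaded thermocouple, then repeat on a transparent, temperature-controlled support that holds the cells at 37 °C, alongside dark cultures given the original temperature profile. Suppression that persists without warming would support an effect of light itself.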